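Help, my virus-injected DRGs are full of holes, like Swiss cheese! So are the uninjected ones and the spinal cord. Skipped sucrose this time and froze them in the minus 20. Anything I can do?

That's almost certainly ice crystal damage from slow freezing without sucrose. With the uninjected ganglia and cord affected too, there's little reason to blame the virus. Unfortunately the holes are permanent, but you may still get something from the tissue.

Stain a few of the best sections first, trying different depths because the damage can be uneven. If you can recognise neurons and their nuclei, you can probably tell whether the virus expressed and get rough counts. I wouldn't trust cell size, intensity, fine fibres or any assessment of toxicity. For fixed, uncut blocks, you can try thawing one in cold PBS, cryoprotecting and refreezing quickly. It may cut better, though the holes will remain. Any fixed tissue you haven't frozen yet should be fine and can go straight into sucrose.

Next time, perfuse with 4% PFA and postfix at 4°C, about 1 to 2 hours for DRGs and 4 hours to overnight for cord. Rinse in PBS, then leave in 30% sucrose in PBS at 4°C until the tissue sinks, usually overnight for DRGs and one to two days for cord. Give DRGs the full night regardless, as attached fat makes sinking unreliable. Blot off the excess sucrose and let them sit in OCT for about 30 minutes.

Freeze in a small mould on isopentane chilled with dry ice, keeping the liquid out of the OCT. Powdered dry ice also works well for pieces this small. Store the blocks sealed at minus 80, and give them 30 minutes in the cryostat before cutting at around minus 20, at 12 to 14 µm for DRGs and 20 to 30 µm for cord.

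Run one spare uninjected ganglion through the whole process before committing more injected tissue. If holes persist, lengthen the sucrose step and check that blocks aren't thawing in transit. If you need publishable morphology from this experiment, I'd start arranging replacement animals now.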